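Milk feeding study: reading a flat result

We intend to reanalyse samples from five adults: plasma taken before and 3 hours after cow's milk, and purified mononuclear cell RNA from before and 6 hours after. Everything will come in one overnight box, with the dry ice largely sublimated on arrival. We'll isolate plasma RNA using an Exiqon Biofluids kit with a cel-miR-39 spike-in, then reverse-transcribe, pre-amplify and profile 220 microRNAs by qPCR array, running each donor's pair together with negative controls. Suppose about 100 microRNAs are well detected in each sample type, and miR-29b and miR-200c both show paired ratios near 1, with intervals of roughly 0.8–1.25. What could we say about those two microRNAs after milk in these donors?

A microRNA in this box spends most or all of the night frozen. While some dry ice remains, the contents stay cold, and even a poorly placed tube would probably experience only a few cool hours. In purified RNA, the molecule has been separated from cellular nucleases, and spontaneous cleavage of a 22-nucleotide strand is negligible over that time. No living cells remain to alter its expression. In plasma, it is largely sheltered by Argonaute proteins or vesicles, and usually tolerates a brief thaw.

To conceal a doubling, degradation would have to remove about half the target specifically from the after-milk tubes, consistently across donors. Both members of each pair travelled together, so shared fractional losses would cancel. Selective loss of a fragile milk-derived pool is conceivable, but molecules that had survived digestion and hours at body temperature are unlikely to vanish in a cold box. The spike-in, added at extraction, cannot report on transit, but good detection of about 100 microRNAs argues against extensive destruction.

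The molecule next passes through reverse transcription and pre-amplification. Efficiency varies by sequence, but each target is compared with itself in the same run, so that bias also largely cancels. Provided these two targets are among those well detected, clear of the negative controls, a substantial rise should remain visible.

The flat result can therefore be taken at face value. In these five donors, neither miR-29b nor miR-200c changed appreciably in plasma at 3 hours or in mononuclear cells at 6 hours, with average increases above about 25% or decreases beyond about 20% disfavoured. The shipment is not a persuasive explanation. The result concerns total levels at those times, and leaves open a brief change at another time or uptake too small to register against the donors' own microRNA.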